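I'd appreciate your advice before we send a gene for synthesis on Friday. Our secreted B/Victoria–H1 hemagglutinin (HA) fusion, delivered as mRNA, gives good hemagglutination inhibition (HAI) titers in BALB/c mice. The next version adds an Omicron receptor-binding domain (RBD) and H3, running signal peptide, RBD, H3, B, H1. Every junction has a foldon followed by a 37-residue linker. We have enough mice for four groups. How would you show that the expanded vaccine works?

Change the gene before Friday so that it runs signal peptide, B, H3, H1, RBD. Your draft buries B HA behind other domains, which can cut its HAI response and sometimes a neighbor's. Those foldons and long linkers won't reliably prevent this. Keep them as connectors, with glycine-rich linkers on both sides of each foldon, and use whole HA ectodomains.

Once you have confirmed full-length secretion, assign your groups this way.

1. Give the first the reordered four-antigen fusion.
2. Give the second B–H3–H1, as the control for adding the RBD.
3. Give the third your existing B–H1 vaccine, as the benchmark for those two strains.
4. Give the fourth equal masses of B–H3–H1 and RBD mRNAs, your fallback if fusion costs potency.

Measure RBD-binding IgG and HAI against all three strains. Express each HAI comparison as 2^d with a confidence interval, where d is the candidate-minus-control difference in mean log2 titer.

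The preference for B first is known only from mice and one Victoria strain, so let these controls confirm that it serves yours.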